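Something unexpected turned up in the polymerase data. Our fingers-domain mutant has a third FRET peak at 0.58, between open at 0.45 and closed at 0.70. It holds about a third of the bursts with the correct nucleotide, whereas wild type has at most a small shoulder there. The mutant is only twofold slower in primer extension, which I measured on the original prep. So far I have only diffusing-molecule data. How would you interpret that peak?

My best bet is a partially closed fingers conformation that the mutation stabilizes. Such an intermediate is known in DNA polymerase I, and your wild-type shoulder may be the same state. A twofold slowdown is compatible with this, since closing need not limit primer extension.

The main alternative is averaging: molecules switching between open and closed during a millisecond burst would land near 0.58, almost exactly midway. Run burst variance analysis on your existing data. Variance above shot noise indicates switching, while shot-noise-limited bursts mean a distinct state or much faster exchange. With pulsed excitation, a shift off the static line in a plot of donor lifetime against efficiency reveals that faster exchange.

The third possibility is a damaged subpopulation or a dye artifact. Unless the original prep was this same labeled material, its activity doesn't vouch for these molecules, so repeat the extension on your FRET sample, ideally with an active-site titration. Also filter out acceptor bleaching and compare dye anisotropies with wild type.

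Next, using a nonextendable primer, titrate the correct nucleotide from about 1 µM to 1 mM, alongside no-nucleotide and wrong-nucleotide controls. A functional population should respond, whereas a fixed third calls for a fresh prep. If it responds, immobilized molecules can show whether the state lies between opening and closing, provided your time resolution is sufficient.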